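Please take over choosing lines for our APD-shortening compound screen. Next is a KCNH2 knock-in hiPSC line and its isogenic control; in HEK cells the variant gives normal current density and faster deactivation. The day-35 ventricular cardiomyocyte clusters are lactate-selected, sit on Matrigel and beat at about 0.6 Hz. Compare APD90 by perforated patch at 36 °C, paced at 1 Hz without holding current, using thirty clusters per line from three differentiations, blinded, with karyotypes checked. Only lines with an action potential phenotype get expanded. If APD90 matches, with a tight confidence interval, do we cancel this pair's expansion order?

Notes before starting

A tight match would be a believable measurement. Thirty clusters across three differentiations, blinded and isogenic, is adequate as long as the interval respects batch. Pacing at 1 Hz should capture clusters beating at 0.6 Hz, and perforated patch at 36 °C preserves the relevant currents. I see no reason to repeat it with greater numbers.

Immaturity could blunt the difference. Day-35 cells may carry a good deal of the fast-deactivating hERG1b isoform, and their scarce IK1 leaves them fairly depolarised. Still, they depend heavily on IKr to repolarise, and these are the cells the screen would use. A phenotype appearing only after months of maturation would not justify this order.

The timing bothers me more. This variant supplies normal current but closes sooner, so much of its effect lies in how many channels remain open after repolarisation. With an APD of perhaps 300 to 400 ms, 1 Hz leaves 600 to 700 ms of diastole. Left alone, these clusters would have about 1.3 seconds. What happens in the part my stimulus removes? With less lingering outward current, the variant may drift further positive and launch its own beats with different channels available. Pacing could pre-empt that difference. Going faster would trim diastole further and tend to lose capture in the clusters with the longest action potentials, so I'll stay at 1 Hz.

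This argument shows only that paced and spontaneous results needn't agree. The rest comes from other people's recordings, in very few lines: a variant like this can prolong spontaneous APD while paced APD looks normal. How often that happens is unknown.

A 1 Hz match therefore won't cancel the order. I'll make spontaneous APD90 a second prespecified endpoint, recorded before stimulation along with take-off potential and upstroke velocity. If the variant is longer at comparable cycle lengths, we expand. If both modes match tightly, we cancel.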